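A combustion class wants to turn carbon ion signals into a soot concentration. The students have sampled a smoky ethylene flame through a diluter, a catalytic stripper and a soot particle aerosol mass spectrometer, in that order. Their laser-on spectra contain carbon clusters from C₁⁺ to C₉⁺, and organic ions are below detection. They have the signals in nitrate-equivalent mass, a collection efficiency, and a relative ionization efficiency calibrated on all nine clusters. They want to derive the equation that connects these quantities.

Carbon cluster signals reflect whatever refractory carbon the laser vaporizes, whether it was sampled or formed inside the instrument. Thus ΣCₙ = RIE × CE × BC + A, where RIE and CE are the relative ionization and collection efficiencies, BC is black carbon, and A is laser-made signal.

In smoldering biomass smoke, A can dominate from C₅⁺ upward, probably through charring of organics, so only C₁⁺–C₄⁺ are counted. This stripped flame soot has no detectable organics to char, making A negligible. The usual equation follows, BC = ΣCₙ/(RIE × CE), using all nine clusters.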